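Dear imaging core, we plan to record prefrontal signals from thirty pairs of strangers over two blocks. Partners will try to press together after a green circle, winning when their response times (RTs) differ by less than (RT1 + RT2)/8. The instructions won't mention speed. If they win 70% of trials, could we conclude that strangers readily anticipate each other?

Dear colleague, your measure can rise by a route that bypasses the ability you care about, and anyone taking that route will look able. Microbiologists face this when scores for antibody coating of bacteria shift with unequal sequencing depth, possibly through error filtering.

Here, two people reacting flat out produce similar times without considering each other, whatever the instructions omit. Your 70% could therefore overstate anticipation considerably.

Make racing less rewarding by narrowing the margin smoothly. Use A = (exp(RT) − 1)/2.5 for times under 1.6 s, and A = RT otherwise, awarding wins for raw gaps under (A1 + A2)/8. Say, "The task is harder if you respond fast," and keep the formula and breakpoint private.

This only weakens the shortcut, and findings differ between labs, so check your own data. Inspect the response times, then rescore pairings of people who never played together. Real partners should beat them before you claim anticipation.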